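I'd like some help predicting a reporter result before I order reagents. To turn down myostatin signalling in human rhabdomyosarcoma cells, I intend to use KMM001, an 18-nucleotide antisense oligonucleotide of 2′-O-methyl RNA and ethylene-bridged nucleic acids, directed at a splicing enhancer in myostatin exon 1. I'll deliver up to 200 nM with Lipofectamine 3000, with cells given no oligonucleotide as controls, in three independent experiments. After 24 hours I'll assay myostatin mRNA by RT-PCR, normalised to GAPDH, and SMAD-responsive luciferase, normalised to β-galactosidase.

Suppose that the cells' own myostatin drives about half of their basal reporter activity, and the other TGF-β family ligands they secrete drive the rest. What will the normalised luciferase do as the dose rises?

The detail that matters is the target site in exon 1. Myostatin has a close relative, GDF11, which signals through the same SMADs, so an oligonucleotide that suppressed both could reduce the reporter more than myostatin loss alone would. However, their strongest similarity is in the mature growth factor domain, encoded by exon 3. Exon 1 encodes the signal peptide and part of the more divergent prodomain. This chemistry also blocks splicing without recruiting RNase H, so it would need both a close match and a functionally important site in GDF11. That is unlikely enough to leave the prediction unchanged.

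Normalised luciferase should fall as the dose rises, alongside the correctly spliced myostatin mRNA, and level off at or above about 50% of the untreated control. The other ligands will sustain the remaining activity. Assuming roughly proportional signalling, a 60% loss of active myostatin would leave about 70% of the control signal, and an 80% loss would leave about 60%.

At 24 hours, expect the reporter to have fallen less than the mRNA, because myostatin already secreted and luciferase already made take time to clear. As a rough estimate, effective knockdown at 200 nM would leave 60–80% of control activity. A partial, dose-dependent decline is therefore what success will look like, even if the myostatin RT-PCR band almost disappears.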